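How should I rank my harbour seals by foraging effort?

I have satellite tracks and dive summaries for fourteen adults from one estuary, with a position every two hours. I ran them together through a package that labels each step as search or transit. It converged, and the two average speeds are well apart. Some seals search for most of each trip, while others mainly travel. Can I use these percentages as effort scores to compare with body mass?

Not yet. Your travellers may be combing large areas, which a two-state hidden Markov model partly scores as transit. Convergence and distinct means do not exclude that, and the shortfall varies enough among seals that it could reorder your ranking.

Keep them pooled and compare your fit with one containing focused search, broad search and transit. In both, fix non-diving intervals and gaps over six hours as known states. Use gamma step lengths and wrapped Cauchy angles with mean zero, trying roughly 25 starting sets. Broad search is the state with intermediate speed and straightness.

Now colour the tracks by state. Were slow loops previously called transit, and is transit now limited to quick, straight legs? If so, keep three states. Transitions into and out of focused search through broad search add support. If the new labels are scattered without pattern, keep two, even if BIC prefers three.

Report both search types and their sum, and see whether your ranking holds before testing body mass. Even then, the scores measure putative foraging, as broad search can include unhurried travel.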